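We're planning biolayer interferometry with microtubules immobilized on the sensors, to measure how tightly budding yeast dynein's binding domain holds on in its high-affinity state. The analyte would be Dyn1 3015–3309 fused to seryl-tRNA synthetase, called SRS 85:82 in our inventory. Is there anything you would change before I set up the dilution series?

Change the analyte. Those boundaries give the weak 89:82 alignment of the stalk helices, despite the inventory name. True 85:82 begins four residues later, so your sensors would measure the wrong state.

Graft Dyn1 3097–3220 directly between 23 outgoing and 29 return residues of SRS's coiled coil, retaining its globular body. This binds microtubules roughly ninefold more tightly than your fusion and recruits more of dynein's partner She1. Should you need the native stalk, use 3019–3309 disulfide-linked through K3077C/A3250C, without reducing agents. Otherwise, make your dilution series from the graft.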